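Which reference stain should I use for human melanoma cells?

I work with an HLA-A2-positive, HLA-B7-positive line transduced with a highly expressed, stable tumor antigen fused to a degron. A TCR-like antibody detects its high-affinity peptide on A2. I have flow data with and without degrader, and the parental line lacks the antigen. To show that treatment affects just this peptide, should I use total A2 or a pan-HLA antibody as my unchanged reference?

Neither is a safe reference, because both count the complexes you are inducing. Surface class I appears to be limited by the availability of suitable peptides. Suddenly degrading a large antigen store can bring extra A2 to the surface, so a perfectly specific response could fail your test.

Use an allotype-specific B7 antibody, after confirming that B7 does not bind the epitope. Measure it alongside A2, the complex and the antigen, at times from half an hour to a day. Run vehicle and degrader on the transduced line, the parental line and a line expressing antigen without the degron.

Higher A2 with unchanged B7, confined to cells with degradable antigen, supports greater peptide supply. Any parental increase points to an antigen-independent drug effect.

For the complex, subtract stained parental fluorescence and calculate 100 × (1 − vehicle/treated), the percentage dependent on degrader. Plot A2 separately, since using it as a denominator would hide some induction.

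The rise in total has been shown only in a mouse macrophage line. Your A2 could stay flat if its peptide supply is already saturating.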